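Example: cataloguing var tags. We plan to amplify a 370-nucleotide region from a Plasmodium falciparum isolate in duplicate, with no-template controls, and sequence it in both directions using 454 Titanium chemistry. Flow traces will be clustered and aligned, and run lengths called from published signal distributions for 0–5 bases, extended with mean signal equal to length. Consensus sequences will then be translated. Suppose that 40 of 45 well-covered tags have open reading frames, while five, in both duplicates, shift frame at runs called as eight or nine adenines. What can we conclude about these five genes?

All five frameshifts fall in runs of eight or nine adenines, beyond the 0–5 range covered by the calibration. In 454 sequencing, a whole run is read as one flash of light, and its length is inferred from the brightness. Eight and nine bases differ in expected signal by only about 12%, while the noise grows with length and the response need not stay linear. An average error of roughly 6%, or half a base, is therefore enough to tip the consensus to the wrong length and shift the frame.

Would the replication protect against this? Deep coverage averages out random noise, but it cannot remove a biased calibration. Both duplicates use the same chemistry and model, and the reverse read meets an equally long thymine run, so they can all agree on the wrong number. The 40 open tags don't validate long runs unless they contain comparable ones. Real var pseudogenes exist, and long runs are prone to real slippage, but having every disruption sit where the method is weakest makes miscalling the leading explanation.

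These five therefore cannot be classed as pseudogenes, and their tags may well be intact. Record them as having unresolved homopolymer lengths, and check whether changing each run by one base restores the expected var protein sequence. Then resequence them by Sanger or Illumina after high-fidelity amplification. Only a frameshift that survives that check should be catalogued as real.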